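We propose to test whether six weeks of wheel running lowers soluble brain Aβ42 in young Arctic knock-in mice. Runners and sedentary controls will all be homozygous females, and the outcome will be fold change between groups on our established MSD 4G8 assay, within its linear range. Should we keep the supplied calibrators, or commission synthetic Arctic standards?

Review: The samples and the standard differ at a residue inside the detector's binding site. Wherever that is so, equal amounts may give unequal signals. The Arctic change lies within the 4G8 epitope, and although this panel is reportedly more sensitive than 6E10 in young homozygotes, on sparse evidence and for no established reason, it may still under-read their peptide.

To distort a comparison, however, that error must differ between groups, as it could between knock-ins and wild types. Here every animal makes the same peptide. Whatever factor multiplies the runners' readings should multiply the controls' too, and disappear when one is divided by the other. Custom standards might change the concentrations, but should leave the proposed outcome alone.

Keep the 4G8 assay and supplied calibrators, and report the fold change as planned.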